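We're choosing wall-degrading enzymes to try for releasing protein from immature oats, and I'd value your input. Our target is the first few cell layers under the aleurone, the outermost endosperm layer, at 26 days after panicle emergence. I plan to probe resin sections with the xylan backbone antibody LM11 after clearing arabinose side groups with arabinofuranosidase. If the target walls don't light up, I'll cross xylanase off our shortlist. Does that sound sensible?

You would be discarding xylanase on a false negative. At that age, oat has three to four layers directly below the aleurone that hardly label after arabinofuranosidase but give a strong LM11 signal after NaOH. Those are the very cells you want to open.

Base the decision on sections treated with **0.05 M NaOH for 90 minutes at room temperature**. Precede this with 2 M urea for 30 minutes and a good wash in phosphate-buffered saline. Afterward, rinse until neutral, block for 30 minutes with 1% bovine serum albumin, and incubate with LM11 for at least an hour at room temperature plus a night at 4 °C. Wash and add a labeled secondary.

Include a second alkali-treated section that gets xylanase at 1 mg/mL for an hour before blocking. Losing the signal there, at matched exposure, confirms that it comes from xylan.

The images locate xylan without measuring its amount or showing how readily untreated grain will digest. Keep xylanase on the shortlist and judge it by the protein it releases.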